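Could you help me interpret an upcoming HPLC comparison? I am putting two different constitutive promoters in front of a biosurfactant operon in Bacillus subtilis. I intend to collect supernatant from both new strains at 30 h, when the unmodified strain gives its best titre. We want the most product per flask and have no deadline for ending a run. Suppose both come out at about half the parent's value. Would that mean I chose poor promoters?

It would show only that those strains hold less product at 30 h. They could be weak producers, still climbing, or already past a peak, and one sample cannot separate these possibilities.

In a few Streptomyces clones making a self-toxic antibiotic from an introduced, early-starting cluster, nominally constitutive promoters are known to give later, longer production, for reasons still unknown. For your Bacillus, a timing change is only a risk, and it could go either way. Check it once before judging the constructs.

Start triplicate flasks of the parent and both new strains from matched inocula. Measure biosurfactant and biomass at inoculation and every 12 h to 96 h, adding 18 h and your usual 30 h. Keep going with anything still rising. For each strain, bracket onset between its last blank sample and its first positive one.

Should the timing differ, try giving each strain its own harvest first, and compare those titres. Reject the new strains as lower producers only if their best values still fall below the parent's best.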